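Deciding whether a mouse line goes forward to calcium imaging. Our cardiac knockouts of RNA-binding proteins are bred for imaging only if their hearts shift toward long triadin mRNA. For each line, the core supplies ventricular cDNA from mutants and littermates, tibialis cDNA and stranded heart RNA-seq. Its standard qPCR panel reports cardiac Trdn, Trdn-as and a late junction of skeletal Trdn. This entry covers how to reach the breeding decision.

Never decide from the late junction alone. The cardiac Trdn-as promoter also makes a sense RNA, which splices an unannotated first exon onto the late Trdn exons. Its contribution has not been quantified, but could be most of the baseline signal, enough to hide a real switch.

1. Locate the cardiac terminal exon and the Trdn-as promoter, using H3K4me3 or open chromatin tracks where available. These landmarks are more dependable than exon numbers.
2. Search the stranded reads for sense coverage restarting beside the promoter and a new exon splicing into Trdn. All subsequent exons belong to both RNAs. Assume they do if data are lacking.
3. Set the forward primer upstream of that promoter in the host's direction. This is the decisive step, because the internal RNA lacks that sequence. Amplify from shared sequence around exon 8 into skeletal-specific exons 9–10, leaving out the cardiac end. Alternatively, use host exons on either side of the promoter, which also demonstrates transcription past it.
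4. Make the product depend on splicing, since Trdn-as runs as far as exon 8.
5. Run the new and standard assays on matched inputs. For each, calculate Q = E^(tibialis Cq − heart Cq), where E is the amplification factor per cycle. A distal Q far above the upstream Q points to internal initiation. Clean melt curves offer no reassurance, since both templates yield one distal product.
6. Verify a suspected internal start with 5′ RACE or a primer in the new exon, because the comparison is indirect.
7. Normalise upstream Q to stable reference genes and compare mutants with littermates. Advance lines with a reproducible rise, even when the late junction barely moves.
8. Check protein size by western blot before attributing any calcium phenotype to TRISK95. Upstream junctions can include TRISK51, and long-range PCR or long reads can establish which mRNA is present.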